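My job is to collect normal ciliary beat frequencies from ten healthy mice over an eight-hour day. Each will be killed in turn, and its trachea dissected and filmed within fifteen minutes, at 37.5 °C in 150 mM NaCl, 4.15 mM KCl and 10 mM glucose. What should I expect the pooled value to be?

Pooling readings from a long day makes me pause, because isolated tissue can change pace as it waits, so that late samples shift the average. This bath keeps trachea beating for twelve hours without added calcium, magnesium or buffer, yet frequency rises about a third by six hours, and falls if glucose is omitted. Nobody knows why it rises.

That drift needs hours in the dish, though, and none of my tissue gets them. The last trachea spends the day inside a mouse and is as fresh at filming as the first. I expect a mean in the low twenties of hertz. I'll record one second per field at 300 frames per second and pool the ten animal means as usual.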